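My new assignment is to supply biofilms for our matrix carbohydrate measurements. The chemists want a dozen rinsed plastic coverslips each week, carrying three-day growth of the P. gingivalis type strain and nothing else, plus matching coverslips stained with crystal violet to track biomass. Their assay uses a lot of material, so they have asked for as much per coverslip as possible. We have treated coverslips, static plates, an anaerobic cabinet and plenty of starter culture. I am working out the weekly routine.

Crystal violet on a rinsed coverslip reflects only what stayed attached, and that need not rise with the number of cells put in. For P. gingivalis growing alone on plastic, it can fall, and a dense start may yield no film at all. Pouring in my spare culture could therefore cost the chemists their sample. My default will be an A600 of 0.01, which is enough to establish even with daily feeding.

Perhaps crowded cells run out of nutrients, or perhaps they settle into a layer that washes off. The reason is unsettled, and the trend itself is an unmeasured impression from one lab, so my first batch will double as a check.

1. At least two days ahead, I put BHI supplemented with hemin and menadione in the cabinet to reduce.
2. I harvest a 48-hour anaerobic culture, wash it once with PBS and resuspend it in the reduced broth.
3. I calculate the suspension needed as 0.01 × batch volume ÷ suspension A600. For 60 mL from a reading of 1.2, that is 0.5 mL plus 59.5 mL of broth.
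4. I grow the coverslips anaerobically for 72 hours and swap roughly three-quarters of the liquid daily.
5. I rinse each one gently in PBS, just once, before staining it or handing it over.

For the check, three independently grown starters will each supply wells at 0.003, 0.01, 0.03, 0.1 and 0.3. I will keep the density that leaves the most dye after subtracting a coverslip incubated in broth alone. Species-specific qPCR can back that up, although extracellular DNA and dead bacteria prevent it from being a live count.

If yield is poor while the wells are cloudy, I will test downward before upward. If nothing grows anywhere, I will examine viability and anaerobiosis. The chosen density needs confirming again whenever the chemists request another strain, broth, support or growth period.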